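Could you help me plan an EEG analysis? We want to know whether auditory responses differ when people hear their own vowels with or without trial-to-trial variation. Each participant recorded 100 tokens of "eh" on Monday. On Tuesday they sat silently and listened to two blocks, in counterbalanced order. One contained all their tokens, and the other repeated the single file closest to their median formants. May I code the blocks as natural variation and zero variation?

Coding conditions by design is standard, though it can mislead when a live shifter pulls speech toward a median, because tracking and filtering errors leave variation behind. Your silent listeners heard one stored file repeatedly, so its formants were identical on every trial. Your labels are right, and there is no gain to calibrate.

Go ahead and epoch the EEG at sound onset, reject artifacts, and average each block. Compare amplitudes within participants in a prespecified window, remembering that repeating an identical sound also produces ordinary neural adaptation.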